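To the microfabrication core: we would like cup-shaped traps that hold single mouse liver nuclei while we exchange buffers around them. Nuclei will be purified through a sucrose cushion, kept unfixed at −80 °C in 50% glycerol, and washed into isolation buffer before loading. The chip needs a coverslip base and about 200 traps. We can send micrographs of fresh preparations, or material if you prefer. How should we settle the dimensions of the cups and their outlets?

Debris is the common fear with tissue preparations, but your sucrose cushion should remove most of what would clog the channels.

The step we'd examine is the stay in the freezer between isolation and a device that selects by size. It is easy to treat storage as a round trip, with the final wash returning everything to its starting point. But a wash only restores the liquid, and the specimen may stay altered.

If your nuclei come back smaller, outlets drawn from fresh micrographs could let them escape, and the cups could take two at once. Since liver nuclei vary in ploidy and size, you might also retain mainly the large polyploid ones and mistake them for a representative sample.

Our reason for suspecting this is that nuclei isolated from cultured human cells and stored at −80 °C in 70% glycerol can remain about a quarter narrower and a third lower after return to their original buffer. The evidence is narrow and the mechanism unknown. Your species and medium both differ, so those fractions shouldn't be applied to your drawing.

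Please divide one preparation, measure part fresh, and take the rest through your exact storage and wash. Image at least 20 nuclei from each, and more if needed to cover the size classes, on coverslip glass in the running buffer. Average the long and short axes for width, and obtain height separately from a calibrated stack. Repeat at the delay you expect between thawing and loading. This should show whether your nuclei shrink and whether they recover in time. Send us the individual thawed values, and we'll size the cups to that distribution, add clearance last, and keep the outlets well below the smallest thawed width.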